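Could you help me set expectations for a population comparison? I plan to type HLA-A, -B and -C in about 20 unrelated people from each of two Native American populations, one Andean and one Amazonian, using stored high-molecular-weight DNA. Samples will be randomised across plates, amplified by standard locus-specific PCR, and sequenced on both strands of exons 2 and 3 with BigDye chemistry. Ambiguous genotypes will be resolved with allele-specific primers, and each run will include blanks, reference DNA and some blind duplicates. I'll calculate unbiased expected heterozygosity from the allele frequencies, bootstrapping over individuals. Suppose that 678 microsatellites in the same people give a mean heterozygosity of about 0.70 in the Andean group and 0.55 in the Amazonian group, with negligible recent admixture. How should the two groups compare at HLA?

Let's start with what the microsatellites tell us. With admixture negligible, 0.55 against 0.70 points to considerably more drift in the Amazonian group, and HLA has passed through that same history.

Could our handling distort the comparison? Storage buffer can carry EDTA that binds magnesium, and plates and seals can lose DNA or water, but these mostly give visibly weak reactions. Polymerase errors are diluted in direct sequencing. Cleanup reagents and BigDye can leave noisy or uneven peaks, which reading both strands helps us resolve. The primers matter most, because a mismatch could hide one allele and make heterozygotes look homozygous, and duplicates would repeat that error. However, standard primers target conserved sites, our DNA is intact, and Native American alleles largely differ from familiar lineages within the exons. Erasing a gap near 0.1 would require missing common alleles preferentially in one group. That is unlikely, and we would notice it as excess homozygosity at one locus.

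Could balancing selection erase the difference? It helps keep HLA diverse, and South American populations carry distinctive recombinant HLA-B alleles. But selection of roughly a percent or so cannot fully offset drift in small, isolated populations. It should narrow the gap more readily than reverse it. Individual loci can still depart from the pattern, especially since these three are linked and we sample only 40 chromosomes per group.

So we should expect higher mean HLA heterozygosity in the Andean group, with both groups probably above their microsatellite values. As rough estimates, we might see 0.80 to 0.85 in the Andeans and 0.65 to 0.80 in the Amazonians, who should also have fewer alleles. HLA-B will probably be the most diverse locus. The bootstrap intervals may overlap, and a single locus could tie or reverse, but the average should follow the microsatellites.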